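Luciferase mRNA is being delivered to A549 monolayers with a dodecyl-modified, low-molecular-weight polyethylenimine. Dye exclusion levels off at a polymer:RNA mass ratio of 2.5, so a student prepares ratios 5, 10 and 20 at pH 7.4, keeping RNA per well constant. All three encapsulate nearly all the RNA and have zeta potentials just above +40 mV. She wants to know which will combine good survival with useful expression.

**1. Can she assume that ratio 5 will be the least toxic?**

No. Enough polymer to bind RNA may be too little to keep the particles apart, even at this charge. Aggregates probably sediment and raise the dose the cells receive, so ratio 5 could be both brighter and more toxic than ratio 20.

**2. What should she measure before predicting survival?**

She should measure diameter at each ratio after her real complexation time, ideally in culture medium too. Particles of around a micron are suspect, even with an acceptable polydispersity index. At equal density, they sink roughly ten times faster than 300 nm particles.

**3. If ratio 5 proves large and toxic, how should she proceed?**

She should mix it again at about pH 5.4, with the same amounts, and run buffer-only and polymer-only controls. If size falls and survival improves, aggregation is implicated, because polymer dose has not changed. This is not proof, as pH may affect other properties. Acidic mixing can also reduce delivery, so for routine use she should try ratio 10 first, checking size, survival and expression.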